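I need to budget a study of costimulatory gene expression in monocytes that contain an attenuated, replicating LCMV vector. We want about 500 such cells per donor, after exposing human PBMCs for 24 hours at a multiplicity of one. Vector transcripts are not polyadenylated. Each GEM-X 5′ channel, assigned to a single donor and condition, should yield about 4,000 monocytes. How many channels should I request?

Doublets between donors won't complicate the count, since we aren't pooling. My estimate rests instead on the recovery of something that the chemistry wasn't built to collect. Setting that recovery near zero feels cautious, but primers can bind beyond their intended sites, and a guessed efficiency distorts every number calculated from it.

If I assumed that oligo-dT caught only one tailless-vector-bearing monocyte in a hundred, I would order dozens of channels per donor, or schedule primer development first.

In fact, the stock kit scores about a third of all monocytes positive in these conditions, possibly because it primes within vector RNAs. That makes roughly 1,300 per channel, and even half that meets our target, which matters because samples vary widely. I'll request one exposed and one mock channel per donor, at no fewer than 30,000 reads per cell, with no custom oligos. Before the data arrive, I'll add the NP, GP, L, Z and transgene coding sequences to our reference as genes. The first donor can confirm the yield and background before we process the rest.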